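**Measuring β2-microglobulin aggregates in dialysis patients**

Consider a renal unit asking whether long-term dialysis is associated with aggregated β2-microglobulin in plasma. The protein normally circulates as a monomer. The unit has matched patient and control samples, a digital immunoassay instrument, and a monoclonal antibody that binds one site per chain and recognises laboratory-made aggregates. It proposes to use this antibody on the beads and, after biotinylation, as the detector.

The proposed design is appropriate. Using one antibody twice becomes misleading when a protein's healthy form repeats the epitope, as p53 dimers and tetramers do. Controls may then read high, and a detector directed at a site exposed by unfolding should be tested. Circulating β2-microglobulin, however, normally offers a single site. Once a bead has occupied it, the detector cannot bind, so specific signal requires an assembly of chains.

Development therefore follows the usual course. Incubate diluted plasma with the beads, then with detector, then with streptavidin-β-galactosidase, washing after each stage. Titrate the reagents for signal-to-blank ratio and working range. Include fresh monomer at patient concentrations as a negative control and laboratory-made aggregates as a positive control.

Silica nanoparticles coated with the epitope peptide provide a reproducible standard, from which a weighted four-parameter logistic fit gives particle equivalents. Compare the groups before and after normalising to total protein, investigate outliers for anti-mouse antibodies, and verify the captured assemblies by super-resolution imaging.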